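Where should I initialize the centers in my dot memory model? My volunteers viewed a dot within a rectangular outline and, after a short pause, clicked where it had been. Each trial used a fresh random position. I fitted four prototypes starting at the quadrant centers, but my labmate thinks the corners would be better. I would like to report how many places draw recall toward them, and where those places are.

Both options assume four, so neither tests your count. Prototype fits can merge neighboring attractors as well as misplace them, and single reproductions carry little signal.

Use serial reproduction to let the bias accumulate. Start about 500 random dots, and make each click a new volunteer's target for about 20 rounds, continuing if the distribution is still changing. Smooth the endpoints with a Gaussian about 0.025 of image size wide. Expect graded concentrations toward edges and vertices. Count peaks that survive splitting the chains and changing the smoothing, and state your viewing time and kernel width, since the count depends on both.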